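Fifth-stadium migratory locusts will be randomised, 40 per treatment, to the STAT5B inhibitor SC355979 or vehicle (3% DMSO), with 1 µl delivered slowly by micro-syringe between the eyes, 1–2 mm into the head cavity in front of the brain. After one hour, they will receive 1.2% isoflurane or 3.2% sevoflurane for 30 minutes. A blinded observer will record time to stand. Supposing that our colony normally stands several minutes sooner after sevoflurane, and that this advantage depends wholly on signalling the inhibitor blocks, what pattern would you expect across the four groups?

If the sevoflurane advantage depends wholly on signalling that the inhibitor blocks, effective inhibition should remove the gap between the anaesthetics. The informative comparison is therefore the size of that gap with vehicle versus with inhibitor.

Suppose the experiment wrongly suggested that the pathway was irrelevant, although the vehicle groups behaved normally. The unseen step would be delivery, since vehicle controls cannot show that the drug reached its target. The injection enters the haemolymph space outside the brain's glial barrier, and some could leak out or circulate away. To preserve the whole gap, these losses would have to leave the pathway largely uninhibited. Slow delivery of 1 µl immediately beside the brain gives a high local exposure, and an hour allows reasonable time for a cell-permeant small molecule to enter. Nothing described points to such a failure. An occasional poor injection would more probably leave a small residual gap in the group averages.

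A second possibility is that injection injury or solvent delays standing enough to obscure the difference. Both are shared by the vehicle groups, however, so a serious effect would be visible there. The injection also delivers only 0.03 µl of DMSO, which is quickly diluted. Neither is likely to erase an advantage of several minutes. The two anaesthetic concentrations need not be exactly equipotent either, because each is held constant between vehicle and inhibitor.

The expected pattern is that vehicle-treated locusts stand several minutes sooner after sevoflurane than after isoflurane, while inhibitor-treated locusts stand at about the same time after either agent. Most simply, the inhibitor delays sevoflurane recovery to roughly the isoflurane level and changes isoflurane recovery little, giving one fast group and three similarly slower ones. If the pathway also contributes to recovery generally, both inhibitor groups may be slower still, but the gap between them should still disappear.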